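Mouse melanoma cells on fluorescent gelatin leave degraded spots both beneath themselves and in cell-free areas, and the two counts do not always change in step. In a line lacking Coronin 1C, expect depletion of the protease MT1-MMP to cut distant spots more than tenfold. Fewer cells have spots beneath them, but in those that do the count falls only slightly. Scoring only beneath cells misses the distant change, and pooling all spots hides the difference.

Most distant spots in these cells require MT1-MMP, but how they form is unsettled. One possible explanation is delivery on secreted vesicles: the cells release vesicles carrying MT1-MMP, and distant spots stain for it and for the vesicle marker CD63. The rival explanation, weakened but not excluded, is that the spots are footprints of cells that have moved on.

Count the two compartments separately whichever is right. Plate equal numbers of cells, sparsely enough to leave open gelatin, and incubate them for the same time; 24 hours works. Include a coverslip without cells to estimate false spots. Subtract the thresholded cell area from the field to get the cell-free area, and report three readouts:

- The percentage of degrading cells is 100 × cells with underlying spots ÷ all cells.
- Local activity is underlying spots ÷ degrading cells.
- Distant activity is outside spots ÷ cell-free area.

The percentage alone is not enough. Compared with cells re-expressing Coronin 1C, those lacking it have about twice the local activity and over three times the distant activity, with no clear change in the percentage.

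If lines differ in distant activity, track live cells on the same gelatin. Imaging every 10 minutes for 16 hours works. If the line with more distant spots is faster, travel remains a confound. Similar speeds argue against greater travel, although cells that degrade more could still leave more footprints.

Before proposing secretion, run zymography and immunoblots on serum-free conditioned medium, loaded by cell count. Then deplete the candidate protease and repeat all three readouts. These checks test release and dependence, but do not prove that released protease makes the spots.

This pattern is known from one mouse melanoma line. It is not established for human melanoma, other cancers or three-dimensional matrix, so check for distant spots whatever cells you use.

If distant spots do not exceed the cell-free blank, under-cell counts capture the visible spots, though diffusely acting protease could go unseen. If they exceed it, report both compartments, and do not attribute distant spots to secretion from their position alone.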